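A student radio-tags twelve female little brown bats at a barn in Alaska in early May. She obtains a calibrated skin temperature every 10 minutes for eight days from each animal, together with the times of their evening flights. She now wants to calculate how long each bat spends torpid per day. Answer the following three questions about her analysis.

**1. How should she set each bat's torpor threshold?**
She should subtract 3°C from the 80th percentile of all its valid readings, a workable but physiologically unvalidated rule.

**2. Why not start from the mode or the pre-flight reading?**
Skin can stay cold for days, even at takeoff, so both can lower the threshold and conceal torpor.

**3. What must she verify?**
Each plotted percentile must sit among truly warm readings, which requires over about a fifth to be warm. Otherwise, that bat's durations are only lower bounds.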